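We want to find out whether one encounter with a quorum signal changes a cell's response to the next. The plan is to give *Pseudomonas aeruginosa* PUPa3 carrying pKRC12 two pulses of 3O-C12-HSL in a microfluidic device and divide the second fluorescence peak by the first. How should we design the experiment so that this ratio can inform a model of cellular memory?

Begin with what produces the reading. Let G be fluorescent GFP per unit cell volume, P its production rate, k its degradation constant and μ the growth rate. Then

dG/dt = P − (k + μ)G.

First, induced production requires both signal and LasR. The receptor could come from the chromosome or from the plasmid's Plac-lasR cassette, but in PUPa3 the cassette contributes nothing detectable. Deleting chromosomal lasR therefore leaves no peaks to compare. Since outcomes differ between labs, test any lasR deletion against ΔlasI, with signal and solvent, and use ΔlasI until complementation is demonstrated.

Second, P saturates with dose, so a change in sensitivity can be invisible on the plateau. A borrowed midpoint won't locate your responsive range. Test log-spaced doses from about 1 nM to at least 10 µM, confirm the plateau, and sample closely around the midpoint to choose the second pulse's dose.

Third, G accumulates gradually, rising for about five hours in PUPa3 in channels with LB at 30 °C. Image each induction for at least six hours. Record growth too, because μ changes with dose.

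Fourth, if production stopped at washout and the loss rates stayed constant, we would have

G(t) = G(0) exp[−(k + μ)t].

A half-life of about six hours corresponds to a rate of ln 2/6, or roughly 0.12 per hour, and the equation predicts an immediate decline. Yet fluorescence holds for about one hour after 10 nM and five after 1 µM. How much of this reflects protein stability, continued transcription or growth dilution is unsettled, so the equation cannot supply the waiting time.

Finally, the second peak contains new GFP plus any left over, and leftovers can masquerade as an enhanced response. Wash low-dose and high-dose cells into signal-free growth medium and time their return to the solvent baseline. Deliver the second pulse only after that measured interval, and compare the response with that of cells whose first pulse was solvent.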